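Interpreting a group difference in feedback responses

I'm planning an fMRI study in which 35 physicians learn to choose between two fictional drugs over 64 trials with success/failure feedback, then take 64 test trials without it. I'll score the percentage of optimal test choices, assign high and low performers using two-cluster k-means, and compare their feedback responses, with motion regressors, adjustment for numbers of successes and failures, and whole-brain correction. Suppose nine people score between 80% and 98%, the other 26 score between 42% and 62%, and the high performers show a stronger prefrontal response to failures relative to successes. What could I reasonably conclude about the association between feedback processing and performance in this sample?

Let's put the scores on a line first. We have 26 people between 42% and 62%, an empty stretch of 18 points, and nine people between 80% and 98%. Guessing on 64 trials gives 50% with a standard deviation of about six points, so the lower group looks much like chance, while the upper group has clearly learned.

We might worry that asking k-means for two clusters manufactures a boundary, since it will split even a smooth distribution. For that to matter, we would need people near the cut who switch groups under other reasonable choices. Here any threshold between 62% and 80% selects exactly the same nine. Asking for three clusters would most likely just subdivide one of the groups, leaving the gap where it is.

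Next we ask whether the imaging difference could arise simply because better learners meet fewer failures, or move differently. We have adjusted for outcome counts and modelled motion, so neither is an obvious explanation. Failures may still be more surprising to someone who has learned the rule, but that would itself be a difference in feedback processing. It affects how we explain the association, since the response could be a consequence of learning as well as a contributor to it.

So we can reasonably conclude that, in this sample, the nine physicians who learned the task showed a stronger prefrontal response to failures relative to successes during training than the 26 who later performed near chance, after the stated adjustments and whole-brain correction. We would show the score distribution to justify the grouping, and plot the success and failure responses separately to see which drives the contrast. That supports an association between feedback processing and later performance, without establishing that attending to failures caused the better learning.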